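Can an average move when no individual changes? In fly wing discs, slow-growing Minute cells cover less tissue in males than in females, for unknown reasons. An unsexed sample that happens to be rich in females can therefore look rescued by a useless treatment.

Likewise, a replication origin's strength is often judged from new DNA at one nearby site. That site sits on a peak, so a deletion bringing it closer can feign a stronger origin. Both comparisons change what is sampled.

**Exercise.**

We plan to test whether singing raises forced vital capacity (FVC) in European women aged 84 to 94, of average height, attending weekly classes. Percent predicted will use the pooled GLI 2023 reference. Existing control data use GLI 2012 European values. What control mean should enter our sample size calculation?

**Solution.** A pooled reference compares ages using whoever was sampled at each, and changing membership bends such comparisons. Europeans, who have the largest volumes, dominate GLI 2023's oldest data, like females in the fly sample. One constant weight per group and sex leaves that imbalance, probably lifting the curve. Assuming that Europeans gain points would set the control mean too high.

At average height, GLI 2023 predicted FVC exceeds even the 2012 European value after about 78 in women and 91 in men, so these women lose points. Multiply each control's percentage by her old prediction divided by her new one, and calculate the sample size from the converted mean and spread.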